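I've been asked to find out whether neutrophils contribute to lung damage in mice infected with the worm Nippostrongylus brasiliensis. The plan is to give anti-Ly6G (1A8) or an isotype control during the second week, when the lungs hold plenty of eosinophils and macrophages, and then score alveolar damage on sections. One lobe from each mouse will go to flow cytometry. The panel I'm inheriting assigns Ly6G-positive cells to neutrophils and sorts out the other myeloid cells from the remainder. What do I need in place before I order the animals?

I need to know what else the antibody takes away. In some eosinophil-rich mouse lungs, many eosinophils stain for Ly6G, and 1A8 lowers their numbers along with those of neutrophils. That isn't established for worm infections, so I'll measure it here. Showing only that neutrophils are gone could leave me blaming them for damage done by eosinophils.

The panel has to change first. Looking for eosinophils among Ly6G-negative cells would discard any that carry the marker, and injected antibody can mask the epitope on surviving neutrophils. I'll identify both populations without it. Eosinophils will be CD11b-positive, Siglec-F-positive and CD11c-low, with high side scatter. For neutrophils I'll use CD11b-positive, Siglec-F-negative, Ly6C-intermediate cells, and I'll confirm both gates on cytospins. I'll read eosinophil Ly6G in the isotype-treated mice against a fluorescence-minus-one control.

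The deciding comparison is the absolute eosinophil count in infected lungs after 1A8 and after rat IgG2a. Percentages won't do, since removing neutrophils changes the denominator. If eosinophils are preserved, I can read the damage scores as usual.

If they fall, I'll add anti-CCR3 (clone 6S2-19-4), at 100 µg intraperitoneally in 200 µL PBS, with its own rat IgG2b control. The standard timing is one day before challenge and two days after, which I'll shift to cover my treatment window. I'll verify that it spares neutrophils and removes eosinophils at least as thoroughly as 1A8, calculating each percent loss as 100 × (1 − treated count / isotype count).

If only 1A8 changes the damage, a neutrophil contribution is supported. If both antibodies move it the same way, the question stays open, and my first move will be 1A8 against isotype in mice already lacking eosinophils. An effect that persists would support a separate neutrophil role. Otherwise, I'll report that anti-Ly6G changed the damage while lowering both populations.

Today I'll redraw the gates and order counting beads.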